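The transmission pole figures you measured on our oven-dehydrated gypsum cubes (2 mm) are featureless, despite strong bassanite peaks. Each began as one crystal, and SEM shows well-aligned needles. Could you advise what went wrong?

Most likely the cubes are too large and the aligned needles are only a skin. Water escapes easily at the surface, preserving the parent orientation. Inside, it is trapped even in a ventilated oven, and probably dissolves gypsum and precipitates randomly oriented bassanite. SEM sees the skin, but transmission mostly samples the core.

The quickest check is to split a cube dry and compare its centre and rim at several spots. If the centre is disordered, grind fresh gypsum below 35 µm, heat for an hour at 130 °C and run electron diffraction on several grains. Single crystal spots support retained orientation. Keep exposures brief, as the beam converts bassanite to anhydrite.

For pole figures, cleave flakes of several thicknesses from 0.2 mm down, since the size limit is uncertain. Try 90 to 100 °C in flowing dry air, stopping near 15.7% mass loss, and record the parent orientation first.

If the centre shows aligned bundles pointing different ways, the beam is averaging over domains, and a smaller beam or single fragment should resolve them.

If the needles are parallel throughout, suspect our measurement. Copper radiation barely penetrates 2 mm, so with that source the peaks could come from edges or loose powder. Ask us to check the raw data for intensity variation, review the absorption correction and repeat in reflection on an unpolished face. Choose a reflection that tracks the needle axis, since rotational variants smear the others.

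Should you need intact cubes, high energy synchrotron diffraction can map texture from rim to core. Include an unheated cube in any repeat, as its sharp poles will test the setup.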